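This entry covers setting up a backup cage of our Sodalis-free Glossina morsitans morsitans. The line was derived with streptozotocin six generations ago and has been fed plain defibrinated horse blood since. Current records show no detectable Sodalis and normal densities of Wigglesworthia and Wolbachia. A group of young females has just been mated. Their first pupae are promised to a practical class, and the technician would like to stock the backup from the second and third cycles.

Go ahead and stock the backup from the later cycles. Relying on later pupae is dangerous when the mothers themselves are drinking streptozotocin at 2.5–20 µg/ml, because their ovaries atrophy and deposition ends after the first cycle even with normal Wigglesworthia. These mothers have never received the drug, and the line has had plain blood for six generations. Ordinary colony practice therefore applies.

1. Continue feeding plain blood about every 48 hours. Pregnant females need regular meals to nourish their larvae, and a cleared line needs no further antibiotic.
2. Check the number of mothers against the line's usual survival and pupal yield. Each female produces only one larva per cycle, so two cycles give at most two pupae per mother.
3. Send the first pupae to the class as promised. These females can be expected to keep depositing roughly every nine or ten days.
4. Collect the second and third rounds of pupae in dated containers, and log deaths and depositions as usual. The dates predict emergence, and the log reveals any husbandry problems.
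5. Hold the pupae at the normal colony temperature and humidity, apart from other stocks. Separation prevents flies that carry Sodalis from being mixed in.
6. Test a sample of the emerging adults for Sodalis by exochitinase qPCR and microaerophilic culture. Include flies from the ordinary colony, because a negative result is informative only when a positive control works.
7. Divide Wigglesworthia and Wolbachia genome copies by host genome copies, and compare each with age-matched controls. This confirms that the backup carries the symbionts it should.
8. Mate the new females to males of the same line three to four days after emergence, and add the cage to the fortnightly screening rota. Regular checks will catch any reintroduction of Sodalis early.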